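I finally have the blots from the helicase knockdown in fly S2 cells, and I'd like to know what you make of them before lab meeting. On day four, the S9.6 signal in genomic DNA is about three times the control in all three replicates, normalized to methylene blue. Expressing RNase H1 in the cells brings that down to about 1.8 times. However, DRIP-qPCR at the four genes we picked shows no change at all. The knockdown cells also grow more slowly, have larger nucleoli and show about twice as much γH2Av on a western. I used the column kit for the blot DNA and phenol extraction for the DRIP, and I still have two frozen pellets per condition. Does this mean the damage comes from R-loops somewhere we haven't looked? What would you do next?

It might, but first check that the blot increase is hybrid. S9.6 also detects double-stranded RNA, which can survive a column kit's RNase A step, and your two extraction methods may retain different material. Even the drop with RNase H1 doesn't settle this, because structured RNA may build up as a result of R-loops and fall with them. That is a concern in bacteria and uncertain in fly cells, but the digests below will show how much RNA contributes.

If it is hybrid, rDNA is my first suspect given the larger nucleoli. Four unchanged genes can't exclude hybrids in repeats.

I'd use the pellets this way:

- Extract one per condition with phenol and use that same DNA for both assays, keeping the other in reserve.
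- Blot it untreated, with RNase H, with RNase III plus T1, and with all three, which should be nearly blank. Include any leftover kit DNA, especially from the rescue. For each sample, count as hybrid only what survives III and T1 but disappears with H. If III and T1 remove the increase, it is RNA. If it is already absent untreated, suspect the extraction.
- Run DRIP-qPCR across the rDNA, including spacers and R1/R2 insertions, plus satellites and mitochondrial DNA, with RNase H controls. Leftover DRIP material would give you a head start. If these are flat despite confirmed hybrids, move to DRIP-seq.

These data don't yet link the damage to R-loops. To test causation, see whether RNase H1, but not a catalytically dead version, lowers γH2Av. Check days two and three too, since slow growth could produce secondary effects.

At lab meeting, I'd report a reproducible increase in S9.6-reactive material, partly suppressed by RNase H1, with its identity, location and link to damage still open.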